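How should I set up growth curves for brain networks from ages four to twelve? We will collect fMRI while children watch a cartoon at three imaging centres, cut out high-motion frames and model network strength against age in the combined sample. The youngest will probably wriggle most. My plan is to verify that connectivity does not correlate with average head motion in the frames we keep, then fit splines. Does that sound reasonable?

Before fitting any curve, find out whether connectivity varies with how many frames each child lost. In resting-state data processed with CONN, it can do so even when the average-motion check passes. If that carries over to cartoon viewing, your youngest children's missing frames could be drawn as development.

Take the denoised data and correlate each connection, across children, with three quantities: average motion, number of frames cut and fraction kept. Compare each distribution of correlations with one obtained by shuffling children. More than 95% overlap is the conventional goal. Run this for each centre and again for everyone together, since the combined sample can fail on fraction kept when all centres pass.

Remove children with corrupted images or failed normalisation, and those whose fraction kept is over three interquartile ranges below the first quartile for the whole sample. Then repeat all three checks to learn how much this helps in your data, and note which ages you have lost. Fit the splines only after you have settled the sample and the denoising.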